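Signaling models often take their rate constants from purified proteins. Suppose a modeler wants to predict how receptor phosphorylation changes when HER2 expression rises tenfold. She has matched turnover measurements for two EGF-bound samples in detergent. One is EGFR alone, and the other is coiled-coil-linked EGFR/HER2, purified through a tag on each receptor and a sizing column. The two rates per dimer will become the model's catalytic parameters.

Entering these rates directly could understate HER2's effect, because the second sample may still be about half EGFR homodimer, pulling the two values together. First quantify its EGFR:HER2 molar ratio, R, by mass spectrometry. For two independently acting species, the heterodimer share is f = 2/(R + 1), and the parameter needed is [k_sample − (1 − f) × k_EGFR]/f. Check it against a preparation of measured composition with EGFR's dimerization arm replaced, which impairs homodimers while retaining HER2 pairing and phosphorylation. Carry the uncertainty into the prediction, remembering that cellular heterodimers are transient, unlike tethered ones.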